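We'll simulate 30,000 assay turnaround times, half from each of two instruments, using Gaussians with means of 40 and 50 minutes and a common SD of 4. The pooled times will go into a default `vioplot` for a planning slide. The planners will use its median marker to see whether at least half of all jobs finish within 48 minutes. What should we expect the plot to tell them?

Two overlapping groups under one smoothed outline can look like a single group. Yours are 2.5 SD apart, where default `vioplot` is liable to draw just one bulge, probably by smoothing away the dip. It may well do that on your slide.

For this to mislead anyone, though, the decision would have to depend on the outline, as it does when someone counts modes. Your planners are reading the median, which is calculated directly from the times. No amount of smoothing moves it.

Because the groups have equal sizes and spreads, the mixture is symmetric about 45 minutes. Expect the marker almost exactly there, comfortably below 48. Use the default plot as planned, and tell them that under this model more than half of the jobs meet the target.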